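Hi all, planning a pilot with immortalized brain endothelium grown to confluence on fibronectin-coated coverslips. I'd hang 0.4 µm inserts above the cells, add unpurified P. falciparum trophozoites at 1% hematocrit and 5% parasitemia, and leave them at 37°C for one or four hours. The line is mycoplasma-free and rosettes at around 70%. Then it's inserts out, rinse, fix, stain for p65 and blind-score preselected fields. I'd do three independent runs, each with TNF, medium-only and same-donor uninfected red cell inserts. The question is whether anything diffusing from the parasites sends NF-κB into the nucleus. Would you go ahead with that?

A 0.4 µm membrane retains red cells while passing proteins, metabolites and small vesicles, which fits a question about diffusible material. Does 70% rosetting interfere? It could complicate an adhesion assay, but these parasites never need to touch the endothelium. Rosettes will settle on the membrane as single cells would, and at 1% hematocrit they should form a thin, porous layer that solutes can cross.

Might something other than the parasites move p65? Unpurified cultures consist mostly of uninfected cells, so hemolysis and donor effects are candidates, but the same-donor inserts account for those. Medium-only inserts cover handling and serum, and the negative mycoplasma status removes a major source of spurious NF-κB activation. Preselected fields and blind scoring protect against picking out striking nuclei.

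Timing deserves thought because p65 can enter the nucleus and leave again. Here, though, the stimulus should accumulate gradually as it is released and crosses the membrane, making one and four hours sensible early and later samples. TNF delivered through an insert will show whether a protein can reach the coverslip in that time and whether these immortalized cells respond visibly.

What would a negative mean? The suspension holds roughly five million infected cells per milliliter, with their products diluted into the lower chamber, so a weak activity could be missed. Most trophozoites will also not reach rupture within four hours, leaving material released at egress largely untested. A negative with a working TNF control would therefore apply to this stage, density and exposure. That is a reasonable scope for a pilot, and enriching the parasites would add handling stress and medium acidification before there is evidence that enrichment is needed.

An increase over uninfected cells across three independent runs would support a diffusible signal from infected cultures, which is what you want to know. Yes, I would go ahead as planned.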